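A microbial ecologist would naturally trust a genus assignment that several tree-building methods support. Yet among closely related freshwater bacteria, a few misaligned bases in the reference sequences can mislead every method, since all read the same alignment.

Fly geneticists may similarly trust two gene-disabling techniques that both produce sick adults. Inherited null mutants can nevertheless be normal, possibly because different artifacts converge on sickness. In both cases, the confirmation shares the original's weakness.

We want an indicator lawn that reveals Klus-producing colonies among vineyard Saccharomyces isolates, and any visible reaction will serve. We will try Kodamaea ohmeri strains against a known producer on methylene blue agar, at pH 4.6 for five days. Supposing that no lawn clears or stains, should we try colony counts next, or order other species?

Match the parts first.

| Case | Agreeing tests | Common dependence |
|---|---|---|
| Bacteria | Tree methods | One alignment |
| Flies | Two disabling techniques | Sickness |
| Yeast | Clearing, stain, counts | Inhibition or death |

Counts would ask the same question again, and a third negative could cost you a usable indicator.

Try the existing plates first. A K. ohmeri lawn can respond without clearing, staining or losing viability, by producing a late white ridge of elongated cells, though not every strain need do so. Read every two days for two weeks, an untested starting schedule, and compare cell shapes near the spot and far from it. Then repeat beside a cured producer, made with about 5 µM cycloheximide and checked for loss of satellite RNA and killing. A useful halo should appear only around the uncured parent.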